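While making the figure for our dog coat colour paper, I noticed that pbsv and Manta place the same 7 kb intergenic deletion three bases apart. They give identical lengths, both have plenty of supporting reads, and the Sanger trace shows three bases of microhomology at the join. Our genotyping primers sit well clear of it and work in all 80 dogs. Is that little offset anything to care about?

No, the offset is just what three bases of microhomology should produce. Those bases occur at both ends of the reference interval, and only one copy remains after the deletion. You can assign them to either side of the join and get exactly the same sequence, so the two callers are describing the same allele. Your genotypes stand, and there's no more bench work to do.

For the paper, I'd just make the description consistent:

1. Report one set of coordinates, naming the assembly and the convention. Left alignment is standard for VCF, whereas HGVS uses the most 3′ position, so an HGVS name can legitimately differ by those three bases.
2. Box the three shared bases in the figure, ideally above the Sanger trace, so readers can see why the placement is ambiguous.
3. Add a sentence to the legend, such as "The junction contains 3 bp of microhomology, and coordinates refer to the leftmost placement."

When you copy the coordinates, remember that POS in a VCF deletion record is the retained base just before the deletion. The first deleted base is therefore POS plus one, which is an easy slip to carry into a figure.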